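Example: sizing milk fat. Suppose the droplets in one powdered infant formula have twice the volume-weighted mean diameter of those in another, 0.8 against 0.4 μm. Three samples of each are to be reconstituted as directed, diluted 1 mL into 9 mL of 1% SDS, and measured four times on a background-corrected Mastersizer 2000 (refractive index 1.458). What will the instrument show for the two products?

The obvious expectation is two size distributions, one with a volume-weighted mean twice that of the other. Both sizes are within the instrument's range, and the larger droplets will scatter more of their light at small angles.

Leftover powder or droplet clumps could undo this, because a few large particles weigh heavily in a volume mean. They would have to survive both reconstitution and the detergent, and still be present when readings began. Infant formula is made to disperse within moments of mixing, however, and the dilution gives 0.9% SDS against roughly 0.15% protein. That ample excess quickly displaces protein from the droplets and breaks up the bridges between them, and stirring in the instrument helps further. Slow dispersal would also be visible as a shrinking coarse tail across the four readings, and there is little reason to expect one here.

The straightforward expectation holds. The instrument should show means near 0.8 and 0.4 μm, a ratio of about two, with repeat readings in close agreement.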